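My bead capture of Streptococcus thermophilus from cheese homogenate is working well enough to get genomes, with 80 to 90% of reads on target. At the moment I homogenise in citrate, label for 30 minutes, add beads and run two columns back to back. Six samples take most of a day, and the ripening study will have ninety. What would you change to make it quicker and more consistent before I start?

I'd run samples in parallel and try dropping the second column, since you probably have more purity than you need. At 60% on target, you'd need only about 1.4 times the reads you need at 85%.

1. Compare one column with two on split homogenates from three young and three mature cheeses. Judge by genome coverage, because capture may change with ripening.
2. Fix the cheese mass, buffer volume and blending time. A usual start is 10 g in 90 mL of 2% citrate at about 40°C for two minutes.
3. Spin cold, remove the fat, wash and filter through a 40 µm strainer, since fat and casein slow the columns.
4. Use a multiposition magnet for batches of eight to twelve, labelling the next batch while one runs. Keep the 30 minute incubation, as it takes little handling.
5. Reserve single lots of antibody and beads, and freeze the captured pellets for DNA extraction in plates.
6. Include a blank and an aliquot of reference homogenate in each batch to reveal drift.

If a fresh versus frozen comparison looks equivalent, bank the cheese and randomise time points across batches. Also sequence a couple of uncaptured samples first. S. thermophilus often dominates young cheese, so direct sequencing may be cheaper there, leaving capture for the later time points.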